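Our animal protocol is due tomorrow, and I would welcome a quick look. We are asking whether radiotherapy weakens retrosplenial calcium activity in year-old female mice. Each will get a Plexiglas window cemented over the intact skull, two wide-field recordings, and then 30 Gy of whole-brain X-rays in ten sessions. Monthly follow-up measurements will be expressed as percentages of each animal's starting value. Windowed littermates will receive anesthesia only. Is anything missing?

Your windows will be in the beam. That dose can impair the clarity of Plexiglas and cement implants, so a falling percentage could reflect the window as well as the neurons. The littermates' unexposed implants cannot control for this.

Rewrite the protocol to randomize, irradiate or sham-treat, and only then implant both groups, once skin and weight allow. Replace starting values with comparisons against the unirradiated littermates at every monthly session.

This risk remains unquantified. To retain baselines, first establish in living mice that brightness and vessel sharpness stay equivalent between groups throughout follow-up.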